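Allele-specific expression in F1 hybrids is used to find cis-regulatory differences between populations. Because both alleles share a cell, it is tempting to assume that their ratio needs no protection from sampling effects. But in leaves of field-grown maize hybrids, allelic ratios at hundreds of genes vary with collection order over about 90 minutes in the morning. Most genes show no detectable shift in ratio, although most do in total expression. Even so, the affected minority can outnumber the genes whose ratios differ between populations, though such counts depend on the test and its power. Collecting one population after another therefore risks mistaking an order effect for divergence. How many false differences would result isn't established.

A ratio cancels only influences that scale both alleles equally. What shifts it during collection is unsettled. Gene regulation may change through the morning, but order also tracks field position, so local conditions or leaf stage could be responsible. Balance the groups over both time and position.

1. A workable design is to plant contrasting populations in adjacent pairs within randomised blocks and collect in field order, which interleaves them. Record order, time, team and position.

2. Filter reads and SNPs for reference bias as usual, but expect order effects to remain afterwards.

3. Plot population against collection order and position. If the groups don't overlap, adjustment cannot reliably separate population from sampling.

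4. If they overlap, include order in the analysis. With populations crossed to one inbred tester, a workable model fits each gene's log2(non-tester count/tester count) on population, block, team and a cubic polynomial of order within each team, plus design covariates such as latitude of origin. Weight each ratio by the precision expected from its read count.

5. Report population effects from this adjusted model, and give the number of genes that vary with order alongside the number that differ by population.

Whether ratios also shift in growth chambers, over shorter collections, or in other organs and species isn't established, so interleave and check there too.

If the groups were interleaved in time and position and a difference survives adjustment, treat it as evidence of cis-regulatory divergence in that tissue under those conditions. If they were collected one after the other, report the contrast as confounded, and repeat with the groups interleaved before claiming divergence.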